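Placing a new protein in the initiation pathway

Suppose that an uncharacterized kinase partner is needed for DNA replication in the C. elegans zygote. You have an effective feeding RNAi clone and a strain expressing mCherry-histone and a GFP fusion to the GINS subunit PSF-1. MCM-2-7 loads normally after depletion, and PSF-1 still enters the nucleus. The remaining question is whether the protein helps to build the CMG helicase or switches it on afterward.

The customary test traps CMG with npl-4 RNAi and inspects mitotic chromatin, but losing either an assembly factor or an activator can remove that signal. The distinction is visible earlier. Omit npl-4 RNAi and record the female pronucleus, next to the polar body, as meiosis II finishes. Because DNA unwinding drives decondensation, both defects leave chromosomes compact for longer than in untreated controls. During this delay, compare chromosomal PSF-1 with the surrounding nucleoplasm. Absence from chromosomes indicates that assembly failed. Persistent enrichment points to failed activation, provided CDC-45 is also bound.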